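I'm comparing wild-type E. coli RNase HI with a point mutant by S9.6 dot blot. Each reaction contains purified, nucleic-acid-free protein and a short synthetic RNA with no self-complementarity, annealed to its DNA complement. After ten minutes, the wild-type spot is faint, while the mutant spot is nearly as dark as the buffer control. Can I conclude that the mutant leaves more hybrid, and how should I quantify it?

Yes, that reading is sound. S9.6 spots become ambiguous when samples contain double-stranded RNA, as DNA extracted from cells often does. Your only RNA is a synthetic strand that cannot pair with itself, so an RNase III pretreatment would have nothing to remove.

Run replicate time courses at equal protein concentrations, stopping the reactions with EDTA. Spot them beside a dilution series of untreated substrate, subtract membrane background, and use an unsaturated exposure to estimate the fraction of hybrid remaining. Report the difference between the proteins as semiquantitative.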